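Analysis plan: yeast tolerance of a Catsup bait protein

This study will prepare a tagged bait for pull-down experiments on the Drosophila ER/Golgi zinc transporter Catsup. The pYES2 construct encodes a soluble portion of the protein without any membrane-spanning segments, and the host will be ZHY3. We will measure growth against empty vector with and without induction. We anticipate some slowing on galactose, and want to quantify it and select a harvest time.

Growth differences in this design arise when galactose switches on the plasmid's promoter and the cells begin to make a foreign protein. Its synthesis, folding or interactions may impose a cost. With intact Catsup, transport itself also slows ZHY3, because zinc released from organelles reaches excess in the cytosol. For that protein, poor growth calls for a rescue test with the chelator TPEN at 20 µM, alongside 3 mM ZnCl₂ and a vector control.

Our bait lacks membrane-spanning segments and cannot move zinc across a membrane. We will therefore use a conventional toxicity analysis, without chelator or zinc treatments.

1. We will confirm the insert and select three independent transformants each for the bait and the empty vector.

2. We will grow starters in selective medium, wash them, and dilute them to equal density in dextrose medium and in galactose/raffinose medium. We will follow OD600 at 30 °C.

3. After subtracting medium blanks, we will estimate each growth rate as the slope of the natural logarithm of OD against time during exponential growth.

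4. For each medium, we will calculate the growth cost as one minus the ratio of the bait strain's rate to the mean vector rate. We will report the mean and spread across transformants.

5. We will check that the cost on dextrose is near zero. A defect there will prompt a check of the clone and medium before the induced data are interpreted.

6. We will sample induced cultures at several times and immunoblot equal amounts of soluble protein for the tag, then estimate the relative yield of intact bait per culture volume.

Any cost confined to induction will be reported as expression burden or toxicity unrelated to zinc transport. We will harvest at the earliest time that supplies enough intact bait for the pull-downs.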